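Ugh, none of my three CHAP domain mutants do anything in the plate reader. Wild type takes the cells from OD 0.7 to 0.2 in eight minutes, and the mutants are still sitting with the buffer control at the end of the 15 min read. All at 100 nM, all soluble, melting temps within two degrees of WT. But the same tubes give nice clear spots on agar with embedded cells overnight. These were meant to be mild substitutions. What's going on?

Most likely your mutants are active and 15 minutes is too short to see it. Lysis curves are often sigmoidal, possibly because wall damage must build up before cells burst. An impaired mutant can track the buffer control for an hour and still go on to clear the well. An overnight spot gives concentrated enzyme many hours to work, so even 1% activity can look convincing. Normal melting temperatures show that they fold, but mild changes near a CHAP active site can still slow it considerably.

These are the causes I'd consider, in order:

1. They have a catalytic or substrate binding defect that delays lysis. Run them at 100 nM, 1 µM and as high as your stocks allow for four to six hours, with a sealed plate and matched buffer controls. Include wild type from 100 nM down to 0.1 nM, with 0.1 mg/mL BSA to limit adsorption. Report lag and steepest slope separately at equal concentration, since lag depends on dose. If a mutant at 1 µM matches wild type at 10 nM, it has about 1% activity.
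2. They need something that the agar provides. Many CHAP domains bind calcium, and a substitution could weaken that site or make the enzyme more sensitive to salt or oxidation. Try 1 mM CaCl2 in a phosphate-free buffer, lower salt and 10 mM DTT separately, with wild type alongside. DTT may shorten a lag, though that alone doesn't prove the enzyme was oxidised.
3. The spots come from something else, such as lysozyme used in the prep or wild type carried over on a shared column. Spot storage buffer and an identically purified catalytic cysteine mutant. If the latter clears too, repurify on fresh resin without lysozyme.

Alongside the long read, spot tenfold dilutions of all four proteins tonight, starting at equal concentrations, and look after one hour and again in the morning. If the mutants clear later or run out several dilutions before wild type, the two assays agree and you have a real result. Viable counts against buffer controls at one and three hours will show whether killing is delayed or lost.

Should the long reads stay flat, measure dye release from Remazol Brilliant Blue stained cell walls overnight, or report activity as below the lowest wild type dose you can detect, stating the time and mutant dose.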